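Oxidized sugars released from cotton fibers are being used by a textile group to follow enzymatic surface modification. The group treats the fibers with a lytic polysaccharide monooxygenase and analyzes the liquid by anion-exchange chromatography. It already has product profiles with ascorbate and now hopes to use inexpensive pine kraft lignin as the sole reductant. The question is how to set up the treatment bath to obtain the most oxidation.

The natural first move is to steep lignin and fibers in warm buffer for a day, then add enzyme. Tracing the signal back to its source shows why this can disappoint.

Oxidized sugars arise only after the enzyme's copper is reduced. Bulk lignin is poorly suited to doing that directly, and small dissolved phenolics appear to act as go-betweens. If the solid continually renewed them, soaked and washed lignin would work well. Instead it tends to leave only trace activity, so the liquid must stay.

If steeping simply accumulated those phenolics, an intact steeped bath would at least match a new one. Yet it can produce less, through some unidentified change in the lignin or cellulose. Keeping everything is therefore insufficient, and the enzyme should be present from the start.

The procedure follows from those two conclusions.

1. Favor a lignin fraction with small molecules and plentiful free phenolic groups. Portion it dry, without further washing.
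2. Make up the bath all at once, enzyme included, with an equally short wetting time in every vessel. Should one ingredient be unavailable, defer them all.
3. Establish the reaction with 10 mg/mL lignin, 2% w/v phosphoric acid swollen cellulose and 25 mg enzyme per gram of cellulose, then substitute cotton.
4. Agitate liquid and solids for 24 hours at pH 5 and 50 °C, modified as the enzyme requires.
5. Compare product peaks with controls lacking enzyme or donor, and with 1 mM ascorbate, which usually yields more and adds its own peaks.

This reasoning stands on few observations, and outcomes differ among labs, so test it on cotton. Calculate R = steeped area / fresh area from blank-corrected replicates given identical enzyme exposure. Steep only if R is near one or exceeds it. Brief or cold holds are untested and need their own check, while baths containing added peroxide or another reductant may escape the penalty.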